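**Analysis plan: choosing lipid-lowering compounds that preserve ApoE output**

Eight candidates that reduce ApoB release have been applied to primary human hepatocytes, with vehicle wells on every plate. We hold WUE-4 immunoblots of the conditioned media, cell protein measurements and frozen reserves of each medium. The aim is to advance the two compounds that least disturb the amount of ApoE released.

WUE-4 band intensity depends on both the amount of ApoE and its sialylation, which lowers detection even on denaturing gels. Interfering with lipoprotein assembly, as MTP inhibitors do, can raise sialylation in these cells. Ranking the existing blots could therefore reject a compound that preserves output, or favor one that increases it unnoticed.

**Measurement.** All reserves, including vehicle, will be divided equally for neuraminidase and mock incubations, starting at one hour and 37°C. Pairs will share a gel. We will require linear signals, loss of the slower bands and a signal plateau with further digestion.

**Endpoint.** With all ApoE bands summed, gain will be defined as digested intensity over mock intensity. The corrected ratio is the mock compound-to-vehicle ratio multiplied by compound gain and divided by vehicle gain. Candidates will be ranked by how close this ratio, normalized to cell protein, lies to one.

**Confirmation.** Because the supporting evidence is sparse, both finalists will be checked by mass spectrometry of unglycosylated ApoE peptides. Samples lacking a digest will be reported as immunoreactivity and left unranked.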